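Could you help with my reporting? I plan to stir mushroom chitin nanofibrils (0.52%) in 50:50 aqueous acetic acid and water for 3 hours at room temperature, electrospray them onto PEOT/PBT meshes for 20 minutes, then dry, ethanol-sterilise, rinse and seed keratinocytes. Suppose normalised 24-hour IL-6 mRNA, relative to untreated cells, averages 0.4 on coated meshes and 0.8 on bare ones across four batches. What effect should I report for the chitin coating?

Report that the chitin nanofibril coating roughly halved keratinocyte IL-6 mRNA at 24 hours compared with bare PEOT/PBT mesh. The ratio is 0.4/0.8, or 0.5. Bare mesh is the right comparator because the 60% reduction from untreated cells includes the mesh's own effect. Give both means, and calculate a confidence interval from the four batches, using paired log ratios or ΔCt differences if coated and bare meshes were run together.

The acetic acid would matter if it converted the chitin into something else before it reached the mesh, but these conditions are far too mild. Substantial deacetylation generally takes hot concentrated alkali, and appreciable chain hydrolysis takes strong acid or prolonged heating. Three hours in aqueous acetic acid at room temperature mainly protonates existing surface amino groups, helping the fibrils disperse while their crystalline cores stay intact. Drying, ethanol treatment and rinsing then remove the free acid. You can therefore describe the coating as chitin nanofibrils and attribute the roughly 50% lower IL-6 expression to it.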